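When you phenotype plasmacytoid dendritic cells (pDCs) grown from CD34+ progenitors, you would usually count lineage-negative, CD11c-negative, CD123+ CD303+ cells as pDCs. However, without thorough blocking, CD303 staining of CD123-intermediate cells is largely nonspecific. Human IgG and TruStain FcX each reduce this signal, and together they almost eliminate it while sparing CD303 on CD123-high cells. A fluorescence-minus-one control cannot reveal the problem because it omits the offending antibody.

The intermediate cells have almost as little CD303 (CLEC4C) mRNA as double-negative cells after interferon priming, and far more CD64 mRNA than either double-negative or CD123-high cells. The likely reason for the staining is that CD64, the high-affinity IgG receptor, captures the antibody's Fc region or cyanine dye. Comparing broad blocking combinations is useful whichever receptor is responsible.

A routine Fc blocker can leave the staining unchanged, although the evidence for this is anecdotal. Switching antibodies does not remove the need to block. Clone 201A stains strongly without blocking as either a PE-Cy7 or a BV421 conjugate, and so does the Fc-engineered REAfinity antibody in PE-Vio770.

For 201A PE-Cy7, block with human IgG plus TruStain FcX. Use 2.5 µL of each in 50 µL total for 15 minutes at room temperature, then stain without washing. IgG stocks vary, so titrate yours. For REAfinity PE-Vio770, use human IgG plus True-Stain Monocyte Blocker, since both are needed to reduce its signal significantly. One blocker is enough to reduce the 201A BV421 signal.

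The artifact occurs in 16-day cord blood cultures. Whether it extends to other protocols, adult CD34+ sources, or blood and tissue pDCs isn't established, so check those too. The usual reading of CD303 remains right for the CD123-high cells in these cultures.

Before reporting pDC frequency or yield, split one sample into no block, your usual block, IgG alone, TruStain alone, and IgG plus TruStain. Compare CD303 within each CD123 population. If the intermediate signal persists, try IgG plus monocyte blocker and check CLEC4C mRNA in sorted cells before trusting it. If it drops selectively, the first counting rule to try is to include only CD123-high cells that retain CD303. This rule isn't validated, and it omits a few TLR9-responsive cells and likely precursors. Whenever you see that selective loss, adopt the block that produced it and score the cells that lost their signal as CD303-negative.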